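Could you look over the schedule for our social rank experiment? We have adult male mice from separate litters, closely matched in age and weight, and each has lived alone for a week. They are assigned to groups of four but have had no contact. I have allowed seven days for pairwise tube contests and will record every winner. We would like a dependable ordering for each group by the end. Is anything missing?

Yes, add about six days at the front for the hierarchy to form. Unfamiliar males whose only contact is the tube tend to keep swapping places over a week, probably because those contests involve so little territorial interaction.

Use the extra days for twelve resident-intruder sessions per group, so that every male hosts each of the others once. Sessions should last 30 to 60 minutes under dim red light, and the mice should otherwise remain singly housed.

From video, total the time each spends fleeing, avoiding, curling up or fending upright. Divide that by the two opponents' combined defensive time. Expect males with larger fractions to rank lower. Attacks and small weight differences are poor guides.

Then begin your seven tube days, running two round robins daily and reversing the order for the second. Accept an ordering only after it holds for at least four consecutive round robins.

Findings differ between laboratories, so verify this in your colony by counting how often each pair's winner repeats and comparing that with the one-half expected by chance.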